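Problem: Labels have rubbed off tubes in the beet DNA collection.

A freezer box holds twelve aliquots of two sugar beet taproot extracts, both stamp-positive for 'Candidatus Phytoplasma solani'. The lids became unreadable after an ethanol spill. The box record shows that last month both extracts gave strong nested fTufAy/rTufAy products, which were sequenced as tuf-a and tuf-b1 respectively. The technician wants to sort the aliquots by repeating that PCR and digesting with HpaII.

A tuf restriction pattern arises when primers amplify the gene and an enzyme cuts the product at sites that vary between types. With uncharacterised beet taproots, either stage can mislead. The standard primers may miss about half of the infections, which calls for fusAF1/tufBR1 followed by fusAF2/tufBR1. Tuf-d also goes unrecognised unless TaiI or sequencing is added.

The box record settles both concerns. These tubes come from two extracts that amplify well with the standard primers, and neither is tuf-d. HpaII distinguishes the only two possible answers, so proceed as the technician proposes.

1. Give each tube a temporary number on a solvent-resistant label, so that every lane can be traced to its source.
2. Set up Tuf1f/Tuf1r reactions under the conditions that worked last month. A reasonable default is 25 µL containing 20 ng DNA and each primer at 0.4 µM. Include known tuf-a and tuf-b DNA and a water blank.
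3. Dilute the first products 1:30 and use 1 µL as template with fTufAy/rTufAy. Take the blank through this round too, because nested PCR is prone to carry-over.
4. Confirm a band near 940 bp on 1% agarose. If one is missing, check the controls and repeat that reaction, since this DNA is known to work with these primers.
5. Incubate the products with HpaII at 37°C and separate the fragments on 8% polyacrylamide beside the digested controls.
6. Assign tubes with the tuf-a pattern to the first extract and those with the tuf-b pattern to the second. The existing sequence already establishes the latter as tuf-b1. If a pattern looks mixed, repeat the digest, and set the aliquot aside if it remains ambiguous.
7. Relabel the tubes and file the gel image with the box record.

No additional primers or enzymes are needed to sort this box.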